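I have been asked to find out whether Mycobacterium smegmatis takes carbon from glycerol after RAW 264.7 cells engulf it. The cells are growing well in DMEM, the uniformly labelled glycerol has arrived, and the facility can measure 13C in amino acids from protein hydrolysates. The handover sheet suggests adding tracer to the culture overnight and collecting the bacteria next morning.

My worry is the glucose in that DMEM. With Listeria in J774A.1 cells, just 2.5 mM can stop glycerol label appearing in either partner, possibly by blocking entry into the host. An empty spectrum might therefore tell me nothing about the mycobacteria. That warning comes from one cell line, so I need a pilot with and without glucose.

I will grow the cells normally, wash at infection, and give both arms 20 mM labelled glycerol and 2 mM glutamine. One arm stays glucose-free through every medium change. Leaving a little in for the cells' comfort could defeat the purpose, so I will limit the stress by stopping at about six hours, then compare viability and bacterial counts.

I also need host protein, analysed separately. If neither fraction is labelled, I cannot claim delivery. If only the host is labelled, I must check that the bacteria made enough new protein. Bacterial enrichment clearly above the host's would suggest direct use, though only under the conditions in that arm.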